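It is tempting to conclude that a neuron left unmarked by the mouse line TgHoxa3-Cre was born outside hindbrain segments five and six, the line's advertised territory. In fact, the line skips the back of segment six. Neurons from there escape both labelling and gene deletion.

Excluding a source is only safe if your tool covered all of it, because the part you missed behaves normally.

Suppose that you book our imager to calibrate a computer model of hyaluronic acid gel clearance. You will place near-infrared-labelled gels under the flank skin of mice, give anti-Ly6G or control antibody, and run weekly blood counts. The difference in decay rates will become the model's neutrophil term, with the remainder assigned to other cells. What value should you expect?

Your advertised territory is "all neutrophils", and your skipped strip is the small number that still enter the implant. They probably make enough oxidant to sustain degradation, so expect a term near zero that badly understates their role. Unlike the hindbrain gap, this one has no fixed border, and even much-reduced numbers appear sufficient, so a different antibody may not help.

Please don't assign the remaining degradation to other cells. These gels scarcely respond to depletion, yet hardly degrade when phagocytes cannot mount an oxidative burst. Before fitting the term, book two months of imaging for gp91phox-deficient mice and sex- and background-matched controls. Add an irradiated, stem-cell-transplanted cohort, and bring us explants during the expected plateau of roughly three weeks and as the signal starts falling, so we can check whether neutrophils have returned.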